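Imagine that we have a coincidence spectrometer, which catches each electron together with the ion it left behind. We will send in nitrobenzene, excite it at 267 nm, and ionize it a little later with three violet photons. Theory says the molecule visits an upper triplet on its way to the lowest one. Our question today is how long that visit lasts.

A quick analysis would turn a missing signal into a short lifetime. You see the singlets, you see nothing for the upper triplet, and you announce that it empties almost instantly. But who says you could detect it? Nitrobenzene's absorption in solution changes over a handful of picoseconds, and gas-phase multiphoton imaging shows no such step. Catching the ion as well does nothing to change which states ionize.

Perhaps that triplet prefers a cation state too high for our photons. Or perhaps it really does empty quickly, and the step is the lowest triplet settling down.

Either way, we need transient absorption. Keep the 267 nm pump, make roughly 10 mM solutions in hexane and isopropanol, and probe from 340 to 750 nm. Moving or narrowing bands send you to a cooling model. Fixed bands trading intensity at one rate favor an intermediate, whose ionization channels you then calculate. Remember that those lifetimes belong to the solutions. So we measure the absorption and, meanwhile, leave the gas-phase triplet lifetime unassigned.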